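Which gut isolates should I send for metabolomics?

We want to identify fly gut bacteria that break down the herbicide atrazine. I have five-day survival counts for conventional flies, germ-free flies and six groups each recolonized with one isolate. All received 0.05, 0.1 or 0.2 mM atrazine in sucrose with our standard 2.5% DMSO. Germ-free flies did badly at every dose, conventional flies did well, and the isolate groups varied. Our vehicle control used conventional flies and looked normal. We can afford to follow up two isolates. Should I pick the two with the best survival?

Picking those two could spend your budget on bacteria that do nothing to atrazine. DMSO at 2.5% can kill germ-free adults unaided while leaving conventional adults healthy, so your ranking may reflect how well each group withstands the solvent. Poor survival at every dose fits that explanation, though it doesn't prove it. Adding the missing controls at 2.5% could diagnose the problem, but would not restore the atrazine curves. Get a usable ranking this way:

1. Redesign at no more than 0.25% DMSO. This is the change that matters most.

2. Use stock = final concentration ÷ solvent fraction. For 0.25%, that means 20, 40 and 80 mM stocks, at 25 µL per 10 mL of sucrose solution.

3. Verify that the top stock is fully in solution before sterile filtration. Otherwise, trim the dose range, disperse the compound directly in the diet, or validate an alternative vehicle. Only raise DMSO after testing the higher level on germ-free flies.

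4. Try vehicle against plain sucrose in germ-free flies for the full five days. Record the sexes separately here and later, since their chemical sensitivities can differ. The basis for 0.25% is just one fly strain, so you need this check.

5. Repeat all eight groups, including the conventional one, with identical DMSO at every dose.

6. Include vehicle-only and sucrose-only vials for all eight. An isolate may provide no solvent tolerance, and some recolonized flies can do worse than germ-free flies even at 0.25%.

7. Confirm that both controls survive alike within each group. If they don't, go lower and repeat.

Now estimate atrazine's effect against each group's own vehicle, for example as a hazard ratio that accounts for flies sharing vials. Choose the isolates that most reduce that effect relative to germ-free flies, if any do. Protection makes them candidates, and the metabolomics can then test whether they actually degrade the herbicide.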